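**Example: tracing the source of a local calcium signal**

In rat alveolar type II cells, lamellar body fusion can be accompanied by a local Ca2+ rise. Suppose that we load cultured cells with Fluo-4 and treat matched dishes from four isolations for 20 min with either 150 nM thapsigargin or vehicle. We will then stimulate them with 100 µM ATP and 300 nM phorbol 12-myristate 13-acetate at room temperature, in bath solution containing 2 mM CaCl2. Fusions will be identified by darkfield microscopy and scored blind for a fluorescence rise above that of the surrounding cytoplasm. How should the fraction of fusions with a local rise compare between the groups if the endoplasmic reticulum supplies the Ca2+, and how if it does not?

Thapsigargin inhibits the SERCA pumps that fill the endoplasmic reticulum. With the pumps blocked, Ca2+ leaks out and is not replaced, so any signal that depends on release from this store is lost. Ca2+ entering from the 2 mM bath remains available.

The comparison relies on the store being emptied, since a substantial remainder could sustain local rises and make the endoplasmic reticulum appear uninvolved. Is 150 nM for 20 min enough? Thapsigargin crosses membranes readily and binds SERCA with nanomolar or better affinity, essentially irreversibly. At around 100 nM, it typically drains the stores of cultured cells within about 5 to 10 min. Our treatment comfortably meets both conditions, and the stores cannot refill during stimulation, so too little should remain to support a normal release signal.

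Emptying the store will remove the release component of the cell-wide response to ATP, and may alter how many lamellar bodies fuse. The phorbol ester, however, stimulates fusion through protein kinase C without needing that Ca2+ release, so there should still be events to score. Because darkfield microscopy identifies them independently of Fluo-4, fusions without a Ca2+ rise are counted too. For each dish, we divide the number of fusions with a local rise by the total number of fusions, then compare treatments within each of the four isolations.

If the endoplasmic reticulum supplies the Ca2+, the fraction of fusions with a local rise should be much lower after thapsigargin than after vehicle, approaching zero if it is the only source. If the Ca2+ comes from elsewhere, such as entry from the bath at the fusion site, the fraction should be about the same in both groups.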